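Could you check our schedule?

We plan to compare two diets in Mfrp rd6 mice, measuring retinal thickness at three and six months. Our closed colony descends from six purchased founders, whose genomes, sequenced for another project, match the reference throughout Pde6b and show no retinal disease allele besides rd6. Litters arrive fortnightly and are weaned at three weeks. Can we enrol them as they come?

Pooling litters from a bought stock assumes that they all have the same disease. If the stock harbours another recessive defect, some pups inherit two copies, and their decline gets blamed on the known mutation or the treatment.

In commercial rd6 mice, that defect can be Pde6b rd10. It sits in exon 13, escapes the rd1 assay, and removes the outer nuclear layer by six weeks in homozygotes. This is why founders normally need a specific test and their pups need early imaging.

However, a founder has to bring the allele in. Your sequences already cover that exon, and no other animals have joined the colony. Enrol litters as they arrive, randomise to diets within each litter, and keep your three- and six-month measurements.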